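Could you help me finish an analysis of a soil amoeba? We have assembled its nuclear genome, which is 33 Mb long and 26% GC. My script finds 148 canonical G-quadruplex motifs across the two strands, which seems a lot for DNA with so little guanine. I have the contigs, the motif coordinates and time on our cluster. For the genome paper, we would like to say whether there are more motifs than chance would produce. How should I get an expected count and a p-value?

The usual first move is to shuffle each whole contig and recount. In a genome this AT-rich, that can manufacture an excess. Motif frequency climbs steeply with guanine content, so G-rich patches, which may run for a kilobase or more, yield many motifs by chance. Whole-contig shuffling scatters their guanines and sets the expectation too low. Preserving longer words does not by itself save the patches.

1. Make about 1,000 whole-contig shuffles that preserve dinucleotides, as a baseline only. Skip the formula length × (GC/2)^12, which can run severalfold low in AT-rich DNA.

2. Build the null that will decide your claim. Cut the contigs into non-overlapping 1-kb windows, shuffle each while preserving dinucleotides, and rejoin them in order before scanning. Make about 1,000 such genomes, and another set using 200-bp windows.

3. Scan both strands of everything with identical settings. For each null, calculate p = (1 + shuffles with at least 148 motifs)/(1 + total shuffles). Report the raw counts and log2((148 + 0.5)/(null mean + 0.5)), since plain ratios are unstable when expectations are tiny.

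4. Leaving out the motifs, measure the density of runs of three or more guanines in 200-bp bins out to 1 kb on either side. Flanks above the genome average show that the baseline is inadequate.

5. Find motifs whose sequence recurs, and retest with each counted once.

Claim enrichment only if it survives the 1-kb test. If it vanishes, the motifs share their excess with the surrounding DNA, although they could still be functional. If it survives, you have not yet shown selection or folding in cells.

The 1-kb choice comes from bacteria and is not a proven optimum, so use your flank profile and the 200-bp results to see how much scale matters in your amoeba. Small windows can absorb real signal because each motif supplies its own guanines.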